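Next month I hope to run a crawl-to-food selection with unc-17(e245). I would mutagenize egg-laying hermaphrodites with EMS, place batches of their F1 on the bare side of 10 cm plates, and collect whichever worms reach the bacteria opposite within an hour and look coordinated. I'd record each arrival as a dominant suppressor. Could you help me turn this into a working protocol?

An F1 reaches the food because its nerves and muscles work better, but it founds a suppressor line only if its germ cells carry the mutation. After adults are treated, EMS damage probably becomes a fixed mutation in just some cells of the embryo. Whatever the mechanism, most fertile candidates from treated young adults leave no suppressed descendants, so your arrivals would largely be dead ends.

Give the EMS to L1 to L3 larvae, and nearly all your suppressed arrivals will transmit. Bleach the egg-laying animals, hold the eggs in M9 overnight to hatch, and grow the larvae on food to, say, L3. Treat for 4 hours at 0.05 M, rinse, and divide them among many culture plates.

Run the offspring of each culture on a separate selection plate, and count no more than one independent line per culture, as siblings may arrive together. House each arrival alone and watch its F2. Record a suppressor when about three-quarters or all of the brood are coordinated, and discard the candidate when none are.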